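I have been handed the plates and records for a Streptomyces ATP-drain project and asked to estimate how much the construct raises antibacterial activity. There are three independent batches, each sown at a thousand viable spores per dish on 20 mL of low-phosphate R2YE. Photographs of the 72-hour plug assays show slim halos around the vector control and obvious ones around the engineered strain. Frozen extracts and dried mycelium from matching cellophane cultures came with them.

The step that matters most is to calibrate the halos I already have, because diameters alone will not give me a fold change. I can use these plates as they stand. I would hesitate if they had been sown at something like 10⁵ spores, since a crowded control can start making antibiotic, probably from hunger, and draw level in a plug assay despite remaining chemically different. But the records say a thousand per dish, and the control is quiet. I have no reason to replate.

First, I will make a dilution series of extract and assay it on the same indicator under matching conditions. Fitting d = a + b·log₁₀(C) gives me b, the gain in diameter for each tenfold rise in concentration.

Second, I will measure every photographed halo in the same way, making sure that the plugs came from similarly covered areas and that the diameters fall within my calibration range.

Third, I will average the plugs for each strain within a batch and subtract control from engineered to get Δd. The activity ratio is then about 10^(Δd/b). That assumes similar active compounds in the two strains, which I will state.

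Fourth, I will weigh the dried mycelium. Draining ATP can increase growth, so I want the biomass ratio beside the activity ratio before I claim that each milligram produces more.

Fifth, I will summarise across the three batches, treating each batch as one replicate. If the difference proves doubtful, I will have the extracts run on a single LC-MS instrument before calling it negative.

Laboratories disagree about how much sowing density matters, and a thousand spores is no proven optimum. As I measure, I will therefore verify that the control halo is slim in every batch. Then I will write up the estimate along with its culture conditions.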